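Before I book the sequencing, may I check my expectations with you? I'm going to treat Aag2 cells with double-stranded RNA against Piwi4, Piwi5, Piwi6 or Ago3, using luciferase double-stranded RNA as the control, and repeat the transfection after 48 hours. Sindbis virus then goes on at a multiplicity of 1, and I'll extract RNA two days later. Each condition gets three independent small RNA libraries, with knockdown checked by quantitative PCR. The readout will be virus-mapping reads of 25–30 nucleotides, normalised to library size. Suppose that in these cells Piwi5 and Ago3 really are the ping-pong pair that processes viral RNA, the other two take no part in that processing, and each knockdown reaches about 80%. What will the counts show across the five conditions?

If these counts misled you despite good knockdown, I would look first at the denominator, which quantitative PCR cannot check. Depleting Piwi5 can also reduce endogenous piRNAs, inflating the viral share of the library. However, hiding a fourfold drop would require the rest of the library to shrink fourfold. MicroRNAs and siRNAs remain, so modest distortion is much likelier, and normalising to microRNAs would reveal it.

Residual protein could also sustain processing despite an 80% fall in messenger RNA. But two transfections allow time for turnover before infection, and viral piRNAs must be made afresh, so this should only soften the decline. Changes in viral RNA supply could shift the counts too, though probably much less than losing a processing partner.

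Expect high counts with luciferase, broadly similar counts with Piwi4 and Piwi6 knockdown, and a marked fall with either Piwi5 or Ago3 knockdown, roughly severalfold but not to zero. Each partner supplies the other, so neither can compensate. The predominant sense reads should fall in both, while the scarcer antisense reads should be especially sensitive to Piwi5 loss. Viral 21-nucleotide siRNAs should be largely preserved. I would book the sequencing.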